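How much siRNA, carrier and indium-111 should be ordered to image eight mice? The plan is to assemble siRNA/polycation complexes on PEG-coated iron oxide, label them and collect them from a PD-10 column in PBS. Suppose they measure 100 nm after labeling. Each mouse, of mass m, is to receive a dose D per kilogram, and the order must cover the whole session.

Ordering 8Dm assumes everything reaches the syringe. However, with nonradioactive indium, the isotope's stand-in, these complexes elute with micron-scale aggregates, so the pool needs 0.22 µm filtration. That removes them and passes about 80%.

If your recovery before filtration is y, input Q delivers about 0.8yQ. Hence Q ≈ 8Dm/(0.8y). Scale siRNA by your formulation ratio, which assumes it follows the carrier, and allow for labeling yield, losses and decay when ordering isotope.

Order from that estimate, then measure the filtrate concentration C and inject V = Dm/C.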